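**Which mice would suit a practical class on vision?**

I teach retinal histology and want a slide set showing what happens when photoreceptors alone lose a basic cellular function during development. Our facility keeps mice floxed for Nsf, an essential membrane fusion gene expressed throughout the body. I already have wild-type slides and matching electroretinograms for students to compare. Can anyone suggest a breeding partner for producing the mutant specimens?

Ask specifically for the 219-kb BAC-Crx-Cre. A stock listed simply as Crx-Cre may carry the 12-kb promoter, which also deletes in brain and retinal pigment epithelium. That risks ailing pups and whorled retinas that students would wrongly attribute to photoreceptors alone. BAC mutants can grow normally and keep tidy layers despite missing outer segments. Before making class slides, check that a tdTomato reporter leaves the epithelium unlabeled, then preview mutant eyes at nine days. Experience with other genes is slim and does not guarantee how Nsf mutants will look.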